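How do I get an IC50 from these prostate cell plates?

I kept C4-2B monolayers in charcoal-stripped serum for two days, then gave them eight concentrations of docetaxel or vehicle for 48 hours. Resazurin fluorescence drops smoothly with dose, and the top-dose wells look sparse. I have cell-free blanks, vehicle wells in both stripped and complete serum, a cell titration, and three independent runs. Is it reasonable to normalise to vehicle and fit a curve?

Yes, the ordinary analysis suits this experiment.

Resazurin can mislead in androgen-deprived prostate monolayers when the treatment is abiraterone acetate or enzalutamide. Those drugs appear to increase dye reduction per cell, so fluorescence can climb while DNA and ATP barely move, and cell-free blanks give no warning. Your cells received only docetaxel. With that drug, fluorescence and DNA fall together and the dye remains a useful proxy for cell number. Your sparse wells fit that reading.

1. Check against your titration that the vehicle readings lie in the linear range for the incubation time you used. A saturated control would make inhibition look smaller.
2. Subtract the mean cell-free blank from the wells on each plate.
3. Calculate percent of control as 100 × corrected treated signal / corrected vehicle signal. Use the stripped-serum vehicle. This choice matters most, because stripping lowers the signal on its own and the complete-serum control would credit that loss to docetaxel.
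4. Average the technical replicates within each run, and fit a four-parameter logistic curve against log concentration.
5. Make sure your doses define both plateaus. If the bottom sits well above zero, state whether your IC50 is the midpoint of the curve or the concentration giving 50% of control.
6. Fit the three runs separately, then report the geometric mean IC50 with a confidence interval calculated on the log scale.

Label the result as a 48-hour resazurin IC50 in stripped serum, since exposure time and medium can affect it. A lower signal can reflect slower division as well as cell loss, so a specific claim about killing would need a death assay. For the IC50 you asked about, the plates you already have are enough.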